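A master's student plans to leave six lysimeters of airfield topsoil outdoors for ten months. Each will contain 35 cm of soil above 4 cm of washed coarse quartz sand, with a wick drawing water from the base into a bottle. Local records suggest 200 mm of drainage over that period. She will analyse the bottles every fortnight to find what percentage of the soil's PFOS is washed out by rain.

**1. What is the usual calculation, and why would it mislead?**

She would divide the PFOS collected by the starting inventory. This understates leaching, because air-water interfaces in the drained sand capture PFOS that has already left the soil.

**2. Is 4 cm thin enough to ignore?**

No. Breakthrough requires drainage D = L(θ + KA). Take thickness L = 4 cm, water content θ = 0.07, interfacial partition coefficient K = 0.15 cm and interfacial area per volume A = 43 cm⁻¹. Then D is about 26 cm, or 260 mm, which exceeds all her expected drainage. She should aim below about 20 mm. The inputs are uncertain severalfold, but even K = 0.03 cm gives over 50 mm.

**3. What should she change and check?**

She should pack the soil unsaturated on fine stainless mesh over a perforated plate. That design is untested, so she should compare PFOS and bromide breakthrough through the whole base at realistic unsaturated flow. Flushing it would conceal the problem. Afterwards, she should extract any underlayer with its pore water and count that PFOS as leached.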